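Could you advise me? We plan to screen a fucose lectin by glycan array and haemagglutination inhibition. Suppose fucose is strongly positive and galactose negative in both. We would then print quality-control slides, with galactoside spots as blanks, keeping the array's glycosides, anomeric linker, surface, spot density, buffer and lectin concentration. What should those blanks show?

Dead protein is the usual fear with a negative, but your fucose response would exclude it.

More interesting is your reliance on two tests with a common gap, since methods that overlook the same thing agree whether or not it exists. In neurons, two blockers can both suggest that no calcium enters from outside when both are read only in cell bodies. With lectins, a separate pocket burying the sugar's anomeric hydroxyl escapes tethered and competition assays alike, so a double negative can bind well in solution.

To be misled, however, you must extend the result to free sugar. Your blanks present exactly the glycoside tested, under identical conditions, and an array measures that directly. Expect background signal, and print the slides as planned.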